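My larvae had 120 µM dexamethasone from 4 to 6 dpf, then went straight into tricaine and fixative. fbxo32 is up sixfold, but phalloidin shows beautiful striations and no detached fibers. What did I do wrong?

Probably nothing. Larvae fixed straight from dexamethasone can look intact, and usually need a challenge before fibers detach. The sixfold rise in fbxo32 suggests the drug worked, although it doesn't prove muscle loss. I'd consider three explanations:

1. The muscle was never loaded. Larvae in a dish probably swim too little to tear weakened fibers. Next time, split treated and vehicle larvae into rested and challenged groups. Hold the challenged ones awake in medium at 39°C for one hour to stimulate swimming, then anesthetize and fix promptly. Pilot this, aiming for mild damage in treated wild types and almost none in vehicle controls, and shorten it if larvae die. Count detached fibers blind, looking for curled stumps pulled back from somite boundaries. Lesions mainly in treated, challenged fish indicate fragility under heat challenge, since heat also stresses proteins directly. Alternatively, pilot two hours in 1% methylcellulose, comparing birefringence before and after.
2. You scored damage when the change is in size. Fibers can become thinner while staying striated and attached. Measure fiber width or myotome cross-sectional area in the same somites near the anus, blind and against vehicle controls. Record body length too, since steroids can slow growth. Your existing samples will do for this.
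3. Two days was too short, since transcription changes before structure. If size and challenge both show nothing, treat from 2 or 3 dpf, refreshing daily and accepting more developmental effects. I wouldn't raise the dose, which is already high.

Film touch-evoked escapes before the challenge too, as weakness can occur with normal striations. For a positive control, include a dystrophic line such as sapje, whose fibers detach without a challenge.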